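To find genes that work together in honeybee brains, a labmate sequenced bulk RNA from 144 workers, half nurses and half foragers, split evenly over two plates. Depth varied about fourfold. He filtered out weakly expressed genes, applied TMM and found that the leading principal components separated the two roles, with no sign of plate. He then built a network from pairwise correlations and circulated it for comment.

Most people would start with TMM and a PCA, as he did, but neither establishes that the edges are sound. TMM supplies one factor per bee. A gene whose log count has slope b against the log factor retains slope b−1 after scaling. Two genes with leftover slopes of the same sign look more correlated than they are, while opposite signs can hide a true link. The leading components may show none of this.

The missing step is a test of each gene. He should compute log library size, L, from the filtered raw counts and plot a histogram of every normalized gene's Spearman correlation with L. With 144 bees and no dependence, about 95% should lie within ±0.17. Both tails matter.

If dependence is negligible, TMM can stay. Otherwise, he should correct gene-wise and rebuild the network, using RUV-III with pseudo-replicates averaged from the three largest and three smallest libraries within each role and plate, or per-gene regression on L. Neither is established as better. Both can erase biology confounded with depth, so he should confirm that nurses and foragers still separate.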